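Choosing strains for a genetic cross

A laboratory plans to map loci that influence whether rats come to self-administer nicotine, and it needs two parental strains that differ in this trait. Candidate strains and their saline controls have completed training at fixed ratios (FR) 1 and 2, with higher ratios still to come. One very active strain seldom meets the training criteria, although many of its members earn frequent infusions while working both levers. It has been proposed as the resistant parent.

A cross founded on this classification might map the speed of lever discrimination instead of nicotine reinforcement. Untargeted pressing pays well at low ratios, and some animals become selective only when it stops paying. They must therefore be followed through escalation before a strain is called resistant.

Set the rules in advance for all strains. Beginning at session three, assess moving three-session averages. Discrimination means at least two active presses per inactive press. Substantial intake means infusions above the upper 95% confidence limit for same-strain saline controls in those sessions: mean + t × SD/√n, with n controls and n − 1 degrees of freedom.

After FR 2, remove catheter failures and advance every animal with substantial intake, whether or not it discriminates. Those first reaching 2:1 within a predetermined escalation window are late acquirers. Intake is not retested, because price suppresses it. Animals with low training intake, or that never discriminate, are non-acquirers.

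Compare strains after FR 1, after FR 2 and including late acquirers. A closing gap weakens the case for the cross, although it does not prove equivalence. The explanation remains tentative, since practice, exposure and age rise along with the ratio.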